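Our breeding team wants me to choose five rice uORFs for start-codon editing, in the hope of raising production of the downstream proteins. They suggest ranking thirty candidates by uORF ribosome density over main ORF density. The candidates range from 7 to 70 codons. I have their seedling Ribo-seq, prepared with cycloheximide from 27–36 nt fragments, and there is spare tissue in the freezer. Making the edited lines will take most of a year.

The shortlist depends on whether these ratios are comparable, and I doubt I can assume that. Ribosomes waiting with a vacant A-site yield fragments of around 21–25 nt even in cycloheximide, and these libraries excluded them. Such fragments can be concentrated over starts and the first 25 or so codons, and possibly at stops and in leaders. My 7-codon candidate could lose proportionally more signal than my 70-codon one and miss the list for that reason.

The most useful thing I can do is spend the spare tissue on **20–38 nt monosome libraries**. Here is my order of work.

1. I'll find an RNase I dose that preserves monosome and disome gradient peaks, and also cut 50–75 nt from the disomes.
2. I'll set class boundaries from read ends at stops, looking for a common 5′ position and a 3′ difference of about 8–12 nt.
3. I'll test the short reads for triplet phasing, normalize the classes individually, and compare their start, early-codon and stop profiles.
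4. I'll get short, long and total reads per codon for all sixty ORFs, then rank on the total ratios. Each equals the long-only ratio times the main ORF's long fraction over the uORF's long fraction.
5. I'll inspect disomes on their own for queues at uORF stops. Relative to monosome 5′ ends, about 30 nt upstream means collided, and 33 or 36 nt means spaced by one or two codons.

The top five may not change. Labs get conflicting patterns, the stop and leader evidence has a single source, and the uORF effect lacks a direct test. Comparing my two rankings will show whether it matters in our rice.

If the team needs a provisional list, I'll state the size window and warn that short uORFs probably score somewhat low. Either way, occupancy only nominates candidates, so I'll suggest reporter assays before transformation.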